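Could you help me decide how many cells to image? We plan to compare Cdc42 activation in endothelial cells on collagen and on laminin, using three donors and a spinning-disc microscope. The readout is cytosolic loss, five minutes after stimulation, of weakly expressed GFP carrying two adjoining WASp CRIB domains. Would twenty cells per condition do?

That depends on your response size, and so on a probe built from a repeated binder. Joining copies can turn faint side interactions into stable attachment, using up some of the movement you hope to measure. Yours might cling to membrane lipids, an untested explanation, and a narrowed response could make the two coatings look alike.

In HeLa cells, adjoining WASp CRIB domains occupy the plasma membrane before stimulation, even with a weak promoter. I suspect the same in endothelium, so image resting cells beside a free GFP control before fixing numbers. Include one CRIB on dimericTomato, and a version with GFP between the domains. In HeLa, both partly relieve the rim and relocate better than a single domain. Drop anything with a strong rim, stimulate the rest, and calculate your sample size from the best responder's depletion and its variation between donors.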